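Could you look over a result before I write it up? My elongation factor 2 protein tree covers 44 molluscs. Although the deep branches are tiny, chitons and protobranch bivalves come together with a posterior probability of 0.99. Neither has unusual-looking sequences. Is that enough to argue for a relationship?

Not yet. Slow sequences can cluster through ancestral similarity when their faster relatives are pulled elsewhere. Rank divergence independently of your tree: count unique substitutions at nearly invariant columns, and record where 100 random sequences of matching length and average composition attach when added singly under parsimony. They favor divergent branches. Remove branches attracting at least 5% and repeat about four times, since extremes hide moderate cases. If your two groups consistently rank slowest, report the pairing as indistinguishable from artifact. It could still be real, so check other genes.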